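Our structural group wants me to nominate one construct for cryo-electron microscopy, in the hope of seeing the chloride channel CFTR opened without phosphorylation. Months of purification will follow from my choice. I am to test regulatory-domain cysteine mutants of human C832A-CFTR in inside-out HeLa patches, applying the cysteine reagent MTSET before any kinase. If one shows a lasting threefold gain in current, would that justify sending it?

A threefold gain could commit them to an irrelevant cysteine. C832A-CFTR alone gains two- to threefold from MTSET in these patches, and washing doesn't undo it. Since the picture changes between labs, I need my own figure for that parent.

I'll first compare 50 µM MTSET with vehicle on parent patches, keeping 1 mM ATP present, washing out and subtracting leak. Each candidate will then get exactly the same treatment. I'll nominate a mutant only if its gain clearly exceeds the parent's, and if none does, I'll test more positions.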